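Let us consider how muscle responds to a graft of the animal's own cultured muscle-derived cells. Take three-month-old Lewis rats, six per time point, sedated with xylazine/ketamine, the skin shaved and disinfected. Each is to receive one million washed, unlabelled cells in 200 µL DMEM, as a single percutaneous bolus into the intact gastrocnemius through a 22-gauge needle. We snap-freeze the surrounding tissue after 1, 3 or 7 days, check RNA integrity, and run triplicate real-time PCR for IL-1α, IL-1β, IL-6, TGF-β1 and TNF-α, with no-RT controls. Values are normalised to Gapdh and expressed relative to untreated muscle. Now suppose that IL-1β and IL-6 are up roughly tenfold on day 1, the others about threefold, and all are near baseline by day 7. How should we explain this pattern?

We can call this a transient inflammatory response to the injection procedure as a whole, but we cannot attribute it to the cells. Our only comparison is with untreated muscle, which received neither needle nor fluid. A 22-gauge needle is about 0.7 mm wide and tears many fibres, while 200 µL is roughly a tenth to a fifth of the volume of a rat gastrocnemius, enough to distend it locally. Damaged fibres activate resident macrophages and recruit neutrophils and monocytes, so we would expect IL-1β and IL-6 to rise sharply and subside within about a week even with no cells in the syringe. Because resting expression is low, a tenfold increase is well within reach of that injury. Our RNA checks and no-RT controls support the measurement, but cannot identify its cause.

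We therefore need rats given 200 µL of DMEM alone, with the same sedation, needle and sampling times. Only the difference between grafted and vehicle-injected muscle will tell us whether the cells add to the inflammation, dampen it or leave it unchanged.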